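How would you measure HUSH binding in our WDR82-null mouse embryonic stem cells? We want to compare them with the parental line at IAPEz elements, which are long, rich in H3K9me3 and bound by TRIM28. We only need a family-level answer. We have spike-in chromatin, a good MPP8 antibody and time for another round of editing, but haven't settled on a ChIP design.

Ambiguous read mapping often troubles repeat studies, but a family-level answer doesn't require telling copies apart. The harder choice is which member will represent the complex, because a badge worn by two groups counts them both. Immunologists who call every CD115-positive abdominal cell a macrophage sweep in apparent dendritic cells, and need a second stain to separate them.

MPP8 is such a badge, worn by HUSH and by TRIM28 complexes. Without WDR82, its signal increases at IAPEz while HUSH decreases, so your antibody alone would suggest recruitment.

Use that round of editing to tag endogenous TASOR, the subunit that defines HUSH. Profile it beside MPP8 in both lines, divide the MPP8 changes by TRIM28 co-occupancy, and include MPP8-only peaks as an internal control. A matching gain there points outside HUSH. Base your occupancy claim on TASOR.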